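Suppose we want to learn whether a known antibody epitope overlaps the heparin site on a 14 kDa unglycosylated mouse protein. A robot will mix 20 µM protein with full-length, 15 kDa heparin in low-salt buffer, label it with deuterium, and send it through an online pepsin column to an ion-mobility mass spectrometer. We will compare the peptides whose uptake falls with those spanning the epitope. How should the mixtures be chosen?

Each data point is a difference, ΔD = uptake without heparin − uptake with heparin. It exists only when the peptide is recovered from both samples. It locates a site only when ΔD is large in some regions and small elsewhere.

Saturation can defeat both requirements. With small proteins and long chains in low salt, even a 1:1 mixture can remove many peptides from the map and show protection in all the rest. Any epitope still covered would then seem to overlap.

It follows that we should lower heparin until contrast and coverage return. Five proteins per chain is the starting estimate, read at 30 seconds, when protection should already show.

Chain concentration is protein concentration P divided by the protein:chain ratio R. With P in µM and chain mass M in kDa, heparin in mg/mL is P × M / (1000 × R), here 0.06.

Since the effect is not uniform across laboratories, also program replicates at 2:1 (0.15 mg/mL), 1:1 (0.30 mg/mL) and zero heparin. Assess overlap at 5:1 unless 1:1 meets both requirements.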